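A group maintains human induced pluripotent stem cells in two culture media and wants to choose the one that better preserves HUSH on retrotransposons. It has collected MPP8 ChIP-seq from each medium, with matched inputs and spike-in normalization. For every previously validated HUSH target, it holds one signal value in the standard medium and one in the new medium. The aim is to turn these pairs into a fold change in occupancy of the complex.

Begin with what the antibody collects. At one site, let H be HUSH occupancy and X be MPP8 bound independently, for example with TRIM28 at an LTR. After background subtraction, the MPP8 signal is approximately M = aH + bX, where a and b are recovery efficiencies.

The change between media is then ΔM = aΔH + bΔX. Whenever the independent gain outweighs the HUSH loss, M rises although H falls. Validating a target shows that H is positive without making X zero, and normalization merely rescales the sum.

A second measurement is therefore necessary. TASOR defines HUSH, so its signal is approximately T = cH. Assuming constant recovery c, log2(Tnew/Tstandard) = log2(Hnew/Hstandard). This requires TASOR ChIP-seq in both media, ideally using an endogenous tag.

Because X is expected especially where TRIM28 binds, calculate both proteins' log ratios separately for sites with and without TRIM28, keeping LINE-1 and LTR families distinct. Sites lacking TASOR show X alone and serve as controls. No general correction for X is known, and the evidence comes from mouse cells, so choose the medium by TASOR.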